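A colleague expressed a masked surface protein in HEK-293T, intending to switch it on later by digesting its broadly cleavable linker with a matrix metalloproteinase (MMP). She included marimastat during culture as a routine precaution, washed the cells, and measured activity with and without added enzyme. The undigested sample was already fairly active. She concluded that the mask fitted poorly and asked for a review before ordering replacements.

Repeat the expression in cells lacking MMP-2, -11, -15, -16 and -17. HEK-293T makes all five and can activate such constructs almost completely. Marimastat leaves residual activity that the combined knockout can eliminate, so her mask may be sound.

Include a length-matched linker cut by 3C protease, which these cells lack. Using expression-normalized signals, compare leak, (undigested − mock)/(unmasked − mock), between linkers. Redesign the mask if the 3C version also leaks. Support is limited and other labs' findings vary, so check both hosts side by side.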